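Dear colleague,

A hasty reader of mosquito feeding data could decide that the resident bacterium *Wolbachia* ignores blood. Its transcripts can rise after a meal made with unheated plasma, but that rise disappears when the plasma is routinely heated. Heating disables some blood components, although the mosquitoes still feed.

Mouse fat offers a similar trap. Held on ice, it gives off less resting heat even after rewarming, for unknown reasons, while brown fat still answers a stimulant normally. In each case, a customary temperature step takes away one activity and leaves enough to reassure us. Now consider your project.

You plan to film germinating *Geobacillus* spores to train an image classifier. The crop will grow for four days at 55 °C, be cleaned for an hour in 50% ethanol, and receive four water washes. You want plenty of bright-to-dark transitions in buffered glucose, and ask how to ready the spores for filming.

Custom would add a temperature step here as well, namely 30 minutes at 100 °C. Your bright spores would look as serviceable as the blood meal, but their sugar response would be missing. Expect 5% germination or less, leaving you almost nothing to film. Ethanol may sensitize the germination machinery to heat, though that is unproven.

The comparison has a limit, because simply avoiding all treatment won't work. Spores washed only in water remain unresponsive. Either ethanol or heat activates them, and it is ethanol followed by heat that ruins the response.

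Your cleanup is therefore already your activation. After the washes, put the spores straight into 100 mM glucose at 55 °C, without boiling. Before booking long filming sessions, score 100–150 spores at zero and four hours beside a sugar-free control.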